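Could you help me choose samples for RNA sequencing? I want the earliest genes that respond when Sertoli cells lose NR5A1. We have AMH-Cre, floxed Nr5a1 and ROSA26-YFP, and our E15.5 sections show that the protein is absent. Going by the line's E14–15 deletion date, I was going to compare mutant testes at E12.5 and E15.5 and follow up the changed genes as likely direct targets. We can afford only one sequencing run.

Run a YFP and NR5A1 staining series from E11.5 to E14.5 before you sequence, sexing the youngest embryos by PCR. Published dates only show that deletion has already happened. Recombination can be essentially complete by E12.5 and NR5A1 gone about a day later, so your baseline may be recombined and E15.5 may largely show secondary effects. Timing is inconsistent across labs, so verify yours, including whether E11.5 is unlabeled. Then sequence at the first stage lacking protein, probably near E13.5, against age-matched Cre-positive controls with wild-type Nr5a1.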